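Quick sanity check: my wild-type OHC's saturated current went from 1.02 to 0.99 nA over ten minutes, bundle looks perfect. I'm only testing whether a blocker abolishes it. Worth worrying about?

No. A 3% decline over ten minutes is a very stable recording, and it couldn't be mistaken for a blocker abolishing the current.

Go ahead with a few baseline sweeps just before application, keep the same saturating stimulus and holding potential, and wash out afterwards if the blocker is reversible. Recovery is your best evidence that the loss was block. If it doesn't wash out, vehicle recordings of the same duration will serve as the control.

If you're using a fluid jet, make sure the blocker is also in the jet solution during application, since drug-free fluid can flush it off the bundle and make a complete block look partial.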